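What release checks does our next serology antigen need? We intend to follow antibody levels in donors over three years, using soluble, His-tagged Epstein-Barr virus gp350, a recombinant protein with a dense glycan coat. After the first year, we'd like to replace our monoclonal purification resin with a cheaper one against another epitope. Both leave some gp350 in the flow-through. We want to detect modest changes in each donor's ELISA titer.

Most people would run a gel and size exclusion, match the concentrations and carry on. That checks purity and size, but leaves antibody binding untested. With HIV-1 Env trimers, preparations from different antibody columns can all look native by microscopy yet differ at epitopes far from those used for capture. Glycan differences may be responsible, or a lasting conformation. Whether gp350 behaves this way needs checking, because a resin change could masquerade as a change in your donors.

Divide a small harvest between the resins and use the same elution and sizing steps. Load the products equally in a replicated His-capture ELISA. Run dilution series of both resin antibodies, monoclonals against the regions you care about, and several representative sera. Look for gains as well as losses, and verify any difference on another harvest and by surface plasmon resonance.

Adopt the cheaper resin if binding agrees throughout. If it doesn't, stay with the original for all three years, preferably by reserving enough aliquots of a single lot.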